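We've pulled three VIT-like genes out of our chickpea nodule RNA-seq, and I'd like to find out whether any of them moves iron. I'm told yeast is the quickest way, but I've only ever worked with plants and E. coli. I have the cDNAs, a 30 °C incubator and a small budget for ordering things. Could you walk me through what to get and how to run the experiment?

Express each gene in a Δccc1 yeast mutant, which lacks its vacuolar iron importer, and look for restored growth on high iron. Ask a yeast iron lab for Δccc1 in the DY150 background (a W303 derivative) and its wild-type parent, and get pYES2. The BY4741 version from Euroscarf is easier to buy, but VIT-like proteins that rescue in DY150 can show no rescue in it. Order yeast nitrogen base, uracil dropout mix containing adenine, YPD, agar, glucose, galactose, ferrous sulfate, lithium acetate, PEG 3350 and salmon sperm DNA.

Clone your genes and Arabidopsis VIT1, your positive control, in E. coli. Transform Δccc1 by the lithium acetate method (42 °C for 40 minutes), also putting empty vector into both strains. Select on glucose medium without uracil for three days at 30 °C.

Grow three colonies per construct overnight, wash, adjust to OD600 1 and spot 5 µl of four tenfold dilutions onto uracil dropout plates containing 2% galactose and 0, 3, 5 or 7.5 mM ferrous sulfate. Iron oxidises quickly, so add a fresh, filtered stock to agar cooled to 55 °C and use the plates within a day.

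Photograph on days three to five, scoring at a dose where wild type and AtVIT1 grow but the empty vector mutant fails. Rescue, even if partial, is good evidence of transport. A negative is inconclusive, so repeat it in DY150 if you used BY4741, check localisation with a GFP fusion, then try complementing a nodule mutant such as Lotus sen1. Allow about three weeks for the yeast work.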